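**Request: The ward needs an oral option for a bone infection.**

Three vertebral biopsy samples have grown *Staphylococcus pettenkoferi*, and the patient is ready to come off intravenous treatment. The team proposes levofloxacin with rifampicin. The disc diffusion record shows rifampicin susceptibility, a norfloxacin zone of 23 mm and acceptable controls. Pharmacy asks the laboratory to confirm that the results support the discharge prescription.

**Problem:** Levofloxacin activity has not been established. Although 23 mm clears the staphylococcal screening cutoff of 17 mm, this species normally produces about 36 mm, and resistant isolates can give 22–25 mm. If levofloxacin is inactive, rifampicin is effectively given alone and readily selects resistance. Acceptable controls cannot show that a cutoff suits a species.

**Action:** Tell pharmacy that levofloxacin is pending, and measure its minimum inhibitory concentration (MIC) by broth microdilution. Under EUCAST version 15, a value above 1 mg/L is resistant. A value above 0.001 and up to 1 mg/L is "susceptible, increased exposure". Verify a resistant result with a gradient strip. Once confirmed, it overrides the disc, and the team needs another companion drug.

**If no MIC is obtainable:** Report "not determined" and give the reason.

**Prevention:** Refer passing zones below roughly 30 mm in this species for an MIC. That trigger is unvalidated and the evidence is thin, so a reduced zone does not prove resistance. For bone or bloodstream infection, consider an MIC whatever the diameter.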